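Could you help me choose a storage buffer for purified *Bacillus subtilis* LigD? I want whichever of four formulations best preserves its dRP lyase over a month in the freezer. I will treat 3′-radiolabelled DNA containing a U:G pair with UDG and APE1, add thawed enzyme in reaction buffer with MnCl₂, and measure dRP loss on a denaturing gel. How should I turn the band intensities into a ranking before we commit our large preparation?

Your reaction contains nothing to insert opposite that G. Although lyase chemistry uses neither metal nor nucleotide, this LigD gives no detectable dRP release from a UDG/APE1 gap that it cannot fill, and Mn²⁺ alone does not help. All four formulations would appear to have ruined the protein.

1. Combine 57 nM LigD with 0.53 nM DNA, 0.64 mM MnCl₂ and 10 µM CTP for 30 minutes at 30°C. Include a no-LigD tube, and assay fresh enzyme for reference.
2. Stabilise surviving dRP on ice with 100 mM fresh NaBH₄, then run urea-PAGE.
3. Add the lane fractions of unsealed dRP-free DNA and full-length DNA. Subtract the same sum for the no-LigD lane, since uncut substrate runs with sealed product.

Expect healthy enzyme to release roughly half to two-thirds of the dRP, so incomplete conversion does not itself mean storage damage. Because this score depends on filling too, a low value does not single out the lyase, but a high one shows that both activities survived. Choose the formulation that stays closest to fresh enzyme with CTP present.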